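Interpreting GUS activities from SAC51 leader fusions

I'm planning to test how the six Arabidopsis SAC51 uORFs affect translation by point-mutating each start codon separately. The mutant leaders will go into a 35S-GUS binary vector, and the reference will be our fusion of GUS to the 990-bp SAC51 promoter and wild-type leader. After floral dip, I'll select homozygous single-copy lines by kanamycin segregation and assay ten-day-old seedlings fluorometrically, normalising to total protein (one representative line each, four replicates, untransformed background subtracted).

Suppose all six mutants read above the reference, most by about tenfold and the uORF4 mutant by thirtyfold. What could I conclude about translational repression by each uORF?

Let's draw the constructs side by side. Each mutant has the 35S promoter and an altered leader, while our reference has the SAC51 promoter and the wild-type leader. Every comparison with the reference therefore changes two things, and GUS per unit protein reflects both how much transcript is present and how well it is translated.

Could transcript abundance account for tenfold? Easily, because 35S is strong and broadly active in seedlings. A similar rise across five different mutations is just what we would expect from their shared promoter. Those mutations might individually raise translation, lower it or do nothing.

Among the mutants the promoter is matched, and uORF4 stands about threefold above the rest. That is suggestive, but insertion position can produce a severalfold difference even between single-copy lines. With one line per construct, our four replicates all measure the same insertion. Removing a uORF can also stabilise the message by relieving nonsense-mediated decay, so even a real effect need not be wholly translational.

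We therefore cannot conclude that all six uORFs repress translation, or that uORF4 represses it thirtyfold. The likeliest reading is a roughly tenfold promoter effect, with uORF4 a candidate repressor worth about threefold if the other mutations are neutral. We should build a 35S fusion with the wild-type leader in the same vector, or put every mutant under the SAC51 promoter. Then we can compare several independent lines per construct and divide GUS activity by GUS mRNA from the same seedlings to estimate each uORF's effect on translation.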